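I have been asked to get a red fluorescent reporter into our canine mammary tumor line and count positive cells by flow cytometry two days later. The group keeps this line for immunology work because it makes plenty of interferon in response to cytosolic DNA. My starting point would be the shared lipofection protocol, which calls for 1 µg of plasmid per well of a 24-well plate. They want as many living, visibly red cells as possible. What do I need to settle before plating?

Above all, I need to try smaller amounts of plasmid while leaving the lipid volume alone. My instinct is that more DNA means more red cells, but that can fail in cells that react strongly to foreign DNA. In PC-3 prostate cancer cells given Lipofectamine LTX and an EF1α-driven GFP plasmid, a tenth of the usual DNA with the full lipid volume lifts the positive share from around 40% to around 70%.

The likely reason is that less DNA provokes the innate defenses less, although having ten times more lipid per unit of DNA could also improve delivery. Fixing the lipid covers both possibilities. My cells and construct are different, so their interferon response makes a low dose my best bet, but one I have to check.

I will do it this way.

1. I will seed one 24-well plate evenly, including untransfected wells for setting the gate.
2. I will make complexes with 1, 0.25 and 0.1 µg of plasmid per well, giving each the full lipid volume from our protocol. Simply adding less of one finished mix would cut the lipid too.
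3. I will leave out carrier DNA and empty vector. Filler would bring back the original DNA load and ratio and might erase any gain, and omitting it costs nothing.
4. I will add the complexes using the same medium and timing for every dose.
5. At 48 hours, I will record percent positive, brightness and viable cell count.

I need all three readings because a larger positive share does not tell me how red those cells are or how many are alive. I will agree on a minimum useful brightness with the group beforehand, then adopt the dose that leaves the most living cells above it.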